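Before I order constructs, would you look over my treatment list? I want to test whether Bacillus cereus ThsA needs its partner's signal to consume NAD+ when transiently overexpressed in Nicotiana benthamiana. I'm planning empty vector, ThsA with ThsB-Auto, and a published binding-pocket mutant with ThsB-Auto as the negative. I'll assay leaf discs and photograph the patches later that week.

Change the negative control. In these leaves, several ThsA pocket mutants deplete more NAD+ than wild type with no ThsB present, and R371A kills tissue. Your negative could look positive and hide real signal dependence.

Whatever its published description, a pocket mutant needs comparing with unstimulated wild type in your plants, and greater depletion rules it out.

For your question, order catalytically dead ThsA N112A and inactive ThsB-Auto E85Q. Pair N112A with functional ThsB-Auto, pair E85Q with wild-type ThsA, and use these two nonlethal combinations as your negatives.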